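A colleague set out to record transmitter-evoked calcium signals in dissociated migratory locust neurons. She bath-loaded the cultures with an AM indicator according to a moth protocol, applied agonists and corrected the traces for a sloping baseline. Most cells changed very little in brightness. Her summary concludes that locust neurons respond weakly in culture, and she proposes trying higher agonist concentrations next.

Repeat the recording with Cal-520 AM, and confirm that it reports calcium before raising any doses. Locust neurons in culture quickly trap and pump out several common AM dyes, so a moth recipe may leave little cytosolic indicator, whatever baseline correction follows. Load at 8 µM for 90 minutes at 30 °C, then challenge separate dishes early and late with 5 µM calcimycin. This ionophore needs no receptors, so poor brightening points to the indicator. Test her original dye too, since the evidence for such failures is one laboratory's qualitative experience.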